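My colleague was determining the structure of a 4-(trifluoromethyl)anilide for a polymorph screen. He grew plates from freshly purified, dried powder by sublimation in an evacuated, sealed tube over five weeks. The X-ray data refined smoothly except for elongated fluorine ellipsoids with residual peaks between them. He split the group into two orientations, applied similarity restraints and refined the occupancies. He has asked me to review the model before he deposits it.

His treatment is appropriate. There is a circumstance in which I would question the identity of an untidy aryl CF₃ group. When it lies para to NH, particularly in a basic salt left for weeks in aqueous solvent, it can hydrolyse to a carboxylic acid, which split fluorines may then disguise.

These plates, however, grew from the vapour of a dry solid under vacuum. The five weeks do not matter, because there was no wet solvent to supply water. Rotation about the bond to the ring is the ordinary explanation, and residual peaks between the fluorines are just what it produces. No additional chemical analysis is called for.

I would finish with the normal checks. The two occupancies should sum to one, the C–F distances should be close to 1.33 Å, and the F–C–F angles should be near 106°. The displacement parameters should look reasonable, with no substantial density left around the group. Provided those hold, he should describe the restraints in the deposition file and submit the structure as modelled.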